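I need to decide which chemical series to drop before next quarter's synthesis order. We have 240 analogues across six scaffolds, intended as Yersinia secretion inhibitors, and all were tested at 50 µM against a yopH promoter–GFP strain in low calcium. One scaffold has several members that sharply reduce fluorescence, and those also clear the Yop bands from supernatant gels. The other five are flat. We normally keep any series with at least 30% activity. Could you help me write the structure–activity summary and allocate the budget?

Hold the allocation until you have measured secretion for all 240 analogues. GFP falls through feedback that seems to engage only at roughly 70% inhibition or more. A whole series could inhibit by 40%, satisfy your rule and still look flat. Gels of the positives cannot reveal this, and reranking small GFP differences is unlikely to help.

1. Pregrow a YopM–β-lactamase strain in low calcium at 26 °C. Incubate replicate 25 µl cultures with 50 µM compound for two hours at 37 °C.
2. Centrifuge, combine 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and read at 490 nm after 30 minutes.
3. Allowing for density, score activity as (vehicle − compound)/(vehicle − secretion-null control).
4. Remove toxic compounds and β-lactamase inhibitors, and verify the remaining actives on gels.
5. Build the structure–activity table from these scores, and retain series that reproducibly reach 30%, whatever their fluorescence.

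The evidence for the feedback threshold is slim, so I cannot predict how many series will return. Plotting GFP against the new scores will show where your reporter begins responding.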